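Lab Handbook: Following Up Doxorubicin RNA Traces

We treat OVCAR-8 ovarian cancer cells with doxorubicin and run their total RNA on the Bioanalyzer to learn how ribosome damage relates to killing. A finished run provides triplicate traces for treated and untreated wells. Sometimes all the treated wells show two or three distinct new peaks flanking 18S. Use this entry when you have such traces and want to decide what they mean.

1. **Send those same cultures for Mycoplasma PCR before interpreting anything.** Clean cells usually degrade rRNA diffusely under chemotherapy, and infection can produce tidy peaks instead. Neither matching triplicates nor intact controls exclude it.

2. **If positive, repeat with clean or cured and retested cells.** Evidence across lines is limited, so check ours directly. A shift to smearing implicates infection. Persistent peaks justify cleavage studies and may reflect apoptosis.

3. **Cover 1–10 µM and 24–72 hours, extracting controls alongside.** Exposure-dependent smearing with intact controls argues against handling damage.

4. **Divide all abnormal area by the combined 28S and 18S areas.** Include smears, because they carry the response. Keep boundaries constant and normalize to matched controls.

5. **Aim above about 5 ng/µL and list unscorable samples.** Dropping them hides the strongest damage.

6. **Probe northern blots for both 28S ends.** Bacterial rRNA can imitate fragments, though host origin does not exclude infection.

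7. **Check for net cell loss, failed regrowth and increased sub-G1 DNA.** Cells can die with little disruption.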